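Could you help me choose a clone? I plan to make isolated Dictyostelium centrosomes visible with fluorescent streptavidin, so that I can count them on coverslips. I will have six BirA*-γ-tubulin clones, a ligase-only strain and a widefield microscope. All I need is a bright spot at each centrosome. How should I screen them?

Your signal depends on proteins accepting a label as well as being near its source, and such readouts can overlook something that is really there. Your bait is an example: Dictyostelium γ-tubulin takes up little biotin even with the ligase attached, which misleads anyone judging its proximity or the construct from that one band.

That will presumably happen in your clones, but it can't change your choice. A spot sums the biotin on every centrosomal protein, and this fusion labels the scaffolds CDK5RAP2 and CP148 strongly. For counting, it makes no difference which protein holds the dye.

So screen by brightness. Give all the strains the same biotin treatment, stain their centrosomes with streptavidin and a centrosomal antibody, and image at one exposure. Take the clone whose centrosomes are most consistently bright above the control.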